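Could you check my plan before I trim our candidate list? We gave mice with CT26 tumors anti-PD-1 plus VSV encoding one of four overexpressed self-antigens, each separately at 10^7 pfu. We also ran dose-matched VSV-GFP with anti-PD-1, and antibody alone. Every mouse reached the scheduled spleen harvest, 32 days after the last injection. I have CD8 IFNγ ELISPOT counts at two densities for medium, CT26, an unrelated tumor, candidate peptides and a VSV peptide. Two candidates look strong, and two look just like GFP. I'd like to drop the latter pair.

Your plan is sound. A negative in this kind of screen is misleading when it comes from the antiviral peak, around days 7-10, especially if pooling has reduced each vector's dose. Self-antigen responses can be undetectable then and emerge by about day 30. You harvested on day 32 and gave each vector alone at full dose, so neither concern applies. Analyze the plates as usual.

1. Check that the VSV peptide wells respond in the vector groups. This shows that the mice were immunized and the plated cells were functional.
2. Use a density with countable spots. For each mouse and target, calculate net spots per million as (stimulated spots − medium-only spots) × 10^6 / CD8 cells plated.
3. Compare each candidate with the GFP plus anti-PD-1 group, treating the mouse as the unit of replication. This comparison decides the shortlist, because it matches dose, antibody and harvest date.
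4. Look at antibody alone for context. Blockade can expand antitumor responses by itself, and a vector without tumor antigen can suppress them, so this group may exceed GFP.
5. Confirm specificity for the strong pair. Look for responses above control to their own peptides and to CT26, with little response to the unrelated tumor unless it shares the antigen.
6. Keep the candidates that pass, and drop the other two if the calculated values confirm that they sit at control levels.

All your mice reached a date fixed in advance, so selective survival has not inflated the averages. You also describe nothing borderline that would justify another cohort.

Put the next animals into a separate tumor control experiment with the two leads, including an antibody-only arm. An antigen can be immunogenic without improving on what blockade already achieves.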